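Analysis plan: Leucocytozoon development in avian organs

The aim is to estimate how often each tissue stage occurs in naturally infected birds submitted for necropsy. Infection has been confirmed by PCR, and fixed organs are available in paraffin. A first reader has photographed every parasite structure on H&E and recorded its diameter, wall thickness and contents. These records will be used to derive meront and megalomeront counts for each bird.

A blood vessel packed with ordinary meronts can have the same size, thick wall and cytomeres as a single megalomeront. Counts based on those features may therefore inflate megalomeronts, miss meronts and conceal obstruction.

Every large structure lacking a visible central body, or greatly enlarged host nucleus, will have its wall examined. Adjacent 2 µm sections will receive H&E, genus-specific probes and alpha-smooth muscle actin antibody, with normal vessels serving as controls. Readers will score mural actin, a host cell lining, erythrocytes within an intact wall, and vascular branches. They will also seek a central body at additional levels.

An intravascular meront cluster will require concordant actin and anatomy across sections, because capsules may express actin and ruptured parasites may contain blood. A megalomeront will require one enlarged host cell with a central body. Other structures will be tallied as stage undetermined. Haemoproteus and chicken L. caulleryi fall outside these rules.

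Because support for the criteria is sparse, a second reader will check each assignment on further sections.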